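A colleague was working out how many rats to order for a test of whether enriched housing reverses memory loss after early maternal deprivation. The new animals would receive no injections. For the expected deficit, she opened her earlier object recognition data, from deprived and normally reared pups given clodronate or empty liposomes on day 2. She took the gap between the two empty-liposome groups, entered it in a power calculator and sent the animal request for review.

Every rat behind that estimate received liposomes as a newborn, and none of the new rats will. Empty liposomes may disturb young microglia, so the gap could reflect deprivation combined with the vehicle or the injection. Protection by clodronate would offer no reassurance, because it removes the cells responding to either challenge. Deprivation alone might leave enrichment a smaller deficit to reverse, or none. If the effect is half as large, she needs about four times as many animals.

This interaction is unproven, so she should first look for an established deficit in uninjected rats of the same sex and testing age, and use that if it exists. Otherwise, she should pilot uninjected, saline and empty-liposome groups under both rearing conditions, including clodronate if she also wants to claim a microglial mechanism. Within each sex, she should calculate deprived minus normal for each treatment and compare those gaps with confidence intervals. The animal request should rest on the uninjected gap, allowing for its uncertainty.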